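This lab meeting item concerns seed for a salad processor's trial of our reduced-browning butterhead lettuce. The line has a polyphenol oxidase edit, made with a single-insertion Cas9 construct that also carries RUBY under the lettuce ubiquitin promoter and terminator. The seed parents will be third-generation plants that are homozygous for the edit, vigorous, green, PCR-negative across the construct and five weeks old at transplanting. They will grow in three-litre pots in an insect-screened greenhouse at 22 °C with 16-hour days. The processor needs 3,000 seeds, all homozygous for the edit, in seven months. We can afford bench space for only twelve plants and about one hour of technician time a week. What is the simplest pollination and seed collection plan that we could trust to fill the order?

Do I need to pollinate anything? Lettuce pollinates itself as each style grows through its anther tube, so neither insects nor handwork should be necessary. Selfed homozygous parents give homozygous seed, and the screens largely remove the already small chance of foreign pollen arriving.

Could the green plants conceal a silenced construct? Colour alone wouldn't settle that, but negative PCR across a single-insertion construct makes it very unlikely. I therefore have no reason to expect continued editing or a pigment burden.

Could the edit impair fertility? Vigour alone doesn't prove seed set, but the line has reached its third generation through seed, which argues against a serious defect. A temperature of 22 °C is also below the range where I would worry about heat damage to pollen.

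Will the seed ripen in time? Under 16-hour days, I would expect flowering roughly two to four months after transplanting, with each flower head ripening two to three weeks later. Even counting five weeks of raising plants and a month of collecting and drying, that should fit. A tight butterhead can, however, trap its emerging stalk and rot.

Are twelve plants enough? Each must supply 3,000/12 = 250 seeds, and a healthy potted lettuce commonly gives a thousand or more. Losing half the plants would raise the requirement to only 3,000/6 = 500, so I can also tolerate some shedding between weekly visits.

What is my plan? I would let all twelve self, unbagged, and shake the ripe heads into labelled paper bags weekly once the white fluff appears, then air-dry and clean the seed. My one precaution would be to open any tight hearts as bolting begins. Assuming routine greenhouse watering, this fits the weekly hour, and I am confident of comfortably exceeding 3,000 homozygous seeds within seven months.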